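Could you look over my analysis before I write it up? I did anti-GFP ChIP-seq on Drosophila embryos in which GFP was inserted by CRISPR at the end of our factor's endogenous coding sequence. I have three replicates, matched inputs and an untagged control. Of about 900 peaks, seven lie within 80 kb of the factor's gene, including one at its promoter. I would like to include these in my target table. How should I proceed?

Most people would call peaks against input, remove those found in the untagged control, and keep the reproducible ones. That is the right plan here.

A cluster around a factor's own gene needs special treatment when the factor comes from an added BAC or fosmid that the control lacks. Reads from the extra copies map across the clone's source interval and can produce calls that survive the controls. One then excludes that interval and restores peaks only on independent evidence. Your GFP sits in the endogenous gene, so you have added no copies of the surrounding DNA and have no interval to exclude.

1. Call peaks in each replicate against its input.
2. Remove untagged-control peaks and standard blacklist regions.
3. Keep reproducible calls, judging those seven by the same thresholds as the others.
4. Run motif discovery and gene assignment on the whole retained set.

If the promoter peak passes, list it. It suggests autoregulation, although showing an effect on transcription would take a functional experiment.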